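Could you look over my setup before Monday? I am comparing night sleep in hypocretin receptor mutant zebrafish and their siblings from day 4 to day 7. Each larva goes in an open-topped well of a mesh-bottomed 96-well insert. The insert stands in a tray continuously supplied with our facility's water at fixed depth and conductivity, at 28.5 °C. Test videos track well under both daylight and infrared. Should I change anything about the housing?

Your mesh bottoms connect every well to water of constant conductivity, so keep the housing as it is. In isolated wells, days of evaporation and refilling make salinity rise and drop. There I would apply optical adhesive film and discard wells with bubbles. Your flowing supply already prevents those swings, and film could only cost you wells through trapped air.

Leave the tops open, intermix genotypes across the insert, and record undisturbed. Score inactivity lasting at least one minute as sleep, then compare nightly totals with each larva as one replicate.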